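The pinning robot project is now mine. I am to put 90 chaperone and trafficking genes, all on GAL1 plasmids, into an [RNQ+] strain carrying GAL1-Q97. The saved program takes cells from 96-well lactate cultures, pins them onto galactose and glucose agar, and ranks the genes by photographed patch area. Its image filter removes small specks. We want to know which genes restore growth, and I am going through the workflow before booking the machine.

What catches my eye is that the candidates and Q97 first meet galactose at the same moment, on the agar. Q97 aggregates in nearly all expressing cells within about six hours, leaving a suppressor little time. Even Hsp104 could give just a few colonies, which the filter would erase. An overnight galactose preculture can turn that into uniform rescue, probably because Rnq1 seeds are gradually lost and protected cells grow out. Here is my revised plan.

1. I'll make fresh, independent transformants from one [RNQ+] stock, including empty vector and Hsp104, and grow them with matched histories in selective lactate at 30°C.
2. I'll move part of each culture into selective 2% galactose overnight and keep the rest growing in lactate.
3. I'll equalize densities and pin tenfold dilutions of both sets onto selective galactose and glucose.
4. I'll call hits mainly from preinduced patches that reproducibly grow evenly beyond preinduced vector. Their glucose patches needn't match, since Q97 kills cells during preculture.
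5. With the filter off, I'll count colonies in the directly pinned set. Those recurring with a candidate but not with vector support suppression.
6. I'll retransform hits and verify Q97 expression, because preculture can enrich unrelated escapers too.
7. I'll compare Rnq1 in supernatant and pellet, then express each hit without Q97 and compare soluble Rnq1 with vector after one and seven days. Seed loss would be a mechanism of suppression, but wouldn't show protection of cells that keep the prion.

The evidence for this approach is qualitative and covers few genes, so I'll first pilot both routes on the robot with the controls, adjusting induction time until Hsp104 grows evenly and vector stays inhibited. I'll avoid long passaging, which can raise soluble Rnq1 even in controls. Fast-acting genes may need no preculture, and the direct set remains my test of immediate protection.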